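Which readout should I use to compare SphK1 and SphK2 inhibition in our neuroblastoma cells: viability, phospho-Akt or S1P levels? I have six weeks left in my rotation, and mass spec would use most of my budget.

Use S1P, measured by mass spec on a small sample set. It is the only one of the three that directly reflects kinase activity. Viability and phospho-Akt can change through off-target effects, or stay flat despite good inhibition.

I'd run vehicle, an SphK1 inhibitor (100 nM PF-543), an SphK2 inhibitor (such as SLM6031434 at about 1 µM) and both together. Three independent experiments at one time point, around six hours, make just 12 samples. Wash one to two million cells per sample with cold PBS to remove serum S1P, then snap-freeze them. Book the facility now, have them check detection on a spare pellet, and aim to submit by week three.

Ask for sphingosine in the same run, as it often costs little extra. SphK2 inhibition may barely lower S1P if SphK1 compensates, which is why the combination is worth including.

The cheaper options suit different purposes:

- Viability at 72 hours is best if your real question is which inhibitor affects growth. Run it alongside, but distrust killing seen only far above selective doses.
- Phospho-Akt is worthwhile only if Akt signalling is central to your project.
- If even 12 samples cost too much, use viability with siRNA against each isoform, confirmed by qPCR, and describe the result as isoform dependence.

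For these cheaper assays, treat in 5% delipidated FBS from the start if your cells tolerate it, with ordinary FBS alongside and controls in each. Serum supplies S1P, which may mask SphK1 inhibition or knockdown, though this is unproven in neuroblastoma. Needing micromolar PF-543 in ordinary serum therefore doesn't establish a role for SphK2.

I'd skip S1P ELISAs, which can consume much of the same budget with less reliable results.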